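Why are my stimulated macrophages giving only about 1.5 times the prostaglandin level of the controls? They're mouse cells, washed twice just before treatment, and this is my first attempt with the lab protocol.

My best bet is that your controls are already partly stimulated. Washing can make macrophages release arachidonic acid and produce a burst of prostaglandins, which shrinks the fold change. Use warm medium, pipette gently down the wall, and never let the wells dry. Then rest the cells for 1 to 2 hours, gently replace the medium, and add the stimulus in a small volume, giving controls the same vehicle.

The next possibility is weak stimulation or early collection. LPS has to induce COX-2, so try 100 ng/mL from a fresh, well-vortexed aliquot for 6 to 24 hours. Keep 1 to 2% serum present, since it supplies LPS-binding protein. Ionophore works within 15 to 30 minutes at 1 to 5 µM, but needs calcium-containing buffer, and unprimed marrow macrophages often respond modestly. Priming with LPS for about 4 hours helps.

The assay could also be compressing the difference. Serum can add background in an ELISA, and readings near either end of the curve are unreliable. Make standards in your culture medium and test two dilutions, remembering that in a competitive ELISA more colour means less prostaglandin.

Look at your absolute concentrations first, since high controls suggest handling or background, while low values throughout suggest poor stimulation. Then run one plate in triplicate, at about 250,000 cells in 0.5 mL per well, comparing your usual washes with the gentle, rested version, each with and without stimulus. Include cell-free medium and measure TNF if you use LPS. If resting lowers the controls, it was handling. A high cell-free reading means background, and no TNF rise points to the LPS or cells.

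If the response stays small, give LPS-primed cells 10 µM arachidonic acid for 15 to 30 minutes to test their capacity to make prostaglandins, and borrow a colleague's working cells and stimulus. Also check which product you're measuring, as RAW264.7 cells make much more PGD2 than PGE2.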